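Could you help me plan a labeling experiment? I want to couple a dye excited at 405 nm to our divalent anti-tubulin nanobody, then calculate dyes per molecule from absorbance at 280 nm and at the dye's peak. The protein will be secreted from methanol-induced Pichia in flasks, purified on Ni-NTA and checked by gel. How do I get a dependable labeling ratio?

Start at the column. These nanobodies can give a clean gel yet carry yellow pigment absorbing near 400 nm, which you would count as dye. Imidazole washing leaves it behind, as do high salt and Triton X-100 in practice. After your imidazole wash, run 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO) over the resin, then 30 without detergent, and elute. This takes out the color with no noticeable loss of protein. Confirm that your nanobody still binds tubulin and has no absorbance at 350–500 nm, then exchange it into coupling buffer and label.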